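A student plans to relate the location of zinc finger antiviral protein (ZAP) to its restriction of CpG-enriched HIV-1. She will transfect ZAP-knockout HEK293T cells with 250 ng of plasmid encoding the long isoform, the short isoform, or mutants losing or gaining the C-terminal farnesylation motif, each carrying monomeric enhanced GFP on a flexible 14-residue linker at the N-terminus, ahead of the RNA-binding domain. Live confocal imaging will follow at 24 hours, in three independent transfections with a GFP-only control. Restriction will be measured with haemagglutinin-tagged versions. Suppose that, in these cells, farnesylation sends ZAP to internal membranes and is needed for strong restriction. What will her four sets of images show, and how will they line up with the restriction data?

The obvious expectation is that location follows the farnesylation motif. The long isoform should appear on cytoplasmic puncta and perinuclear membranes, while its motif-deficient mutant becomes diffuse in the cytoplasm. The short isoform should be largely diffuse, and adding the motif should move it onto membranes. GFP alone should fill both cytoplasm and nucleus.

Could GFP beside the RNA-binding domain undo this by disabling ZAP? It might reduce antiviral activity, but to mislead her it would have to change the localisation. Membrane targeting depends on the opposite end of the protein, where the motif remains free for modification. The GFP is monomeric, flexibly linked and shared by all four constructs, and restriction is measured with haemagglutinin-tagged proteins, so those results do not depend on the GFP fusions being active.

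The expected pattern therefore holds. The membrane-associated long isoform should restrict strongly, and the two diffuse proteins weakly. The farnesylated short isoform should gain membrane association and probably some restriction, although it need not match the long isoform, since being necessary does not make farnesylation sufficient.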